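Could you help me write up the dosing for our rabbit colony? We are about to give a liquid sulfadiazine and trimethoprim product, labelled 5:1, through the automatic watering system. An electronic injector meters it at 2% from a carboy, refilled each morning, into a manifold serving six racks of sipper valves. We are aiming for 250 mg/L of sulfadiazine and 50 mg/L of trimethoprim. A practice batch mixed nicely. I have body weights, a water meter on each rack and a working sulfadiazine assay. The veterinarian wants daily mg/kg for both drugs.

Your 2% setting means that the carboy must hold fifty times the drinking concentration, which is 2.5 g/L of trimethoprim. That is several times its solubility in plain water, and any organic solvent in the product is diluted when you fill the carboy. Sulfadiazine could arrive on target while most of the trimethoprim stays behind, so dividing your result by five could overstate the dose tenfold or more. A batch that looks well mixed does not exclude this.

1. Arrange a trimethoprim assay before you start. Measuring both drugs in water from the sippers matters more than anything else here.

2. Hold a test batch, made with facility water, at the animal room's temperature for the full 24 hours. Treat solubility tables only as a warning, since delivery can be lower than a saturated stock would provide.

3. During dosing, sample the carboy and valves on near, middle and far racks before each refill and about 1, 4, 8 and 12 hours later. Read the meters at the same times.

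4. Divide each concentration by its target. If both drugs are low early, the manifold is probably still filling. If one stays low, it is being lost selectively, and the carboy results will help you place the loss in the stock or downstream.

5. For each drug, multiply the valve concentration in mg/L by intake in L/kg for each interval, and add up the day. If trimethoprim goes unassayed, enter "not determined" and footnote the nominal dose, warning that delivery may have been far lower.

6. Look for deposits daily. Afterwards, flush and continue sampling, because trimethoprim can linger for days.

If recovery is poor, try a weaker stock at a higher injection rate, or another formulation, and repeat the assays. Check plasma before attributing a response to both drugs. Evidence on the size of these losses is thin, and your system may do better, so do not borrow a correction factor.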